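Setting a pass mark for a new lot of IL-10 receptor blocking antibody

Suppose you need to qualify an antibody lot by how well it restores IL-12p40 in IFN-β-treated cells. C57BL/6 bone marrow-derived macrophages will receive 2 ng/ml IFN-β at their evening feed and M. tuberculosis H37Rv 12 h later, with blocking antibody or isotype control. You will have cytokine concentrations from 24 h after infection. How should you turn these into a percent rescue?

Problem to fix first: This schedule gives you no suppression to rescue. IFN-β supplied 8 or 12 h before infection raises IL-12p40 in these cells, with a weaker rise in TNF-α. Supplied at infection, it lowers both, mainly through IL-10, and p40 drops to about a third of control.

Why it is easy to miss: IL-10 increases on either schedule, so IL-10 induction does not show that the assay is suitable. Pretreatment may strengthen the response to bacteria or lessen sensitivity to IL-10. Neither explanation is established.

Procedure:

1. Move IFN-β addition to the moment of infection for all wells used to judge the antibody. This is the change that matters most.
2. To see how the evening protocol compares, dose separate wells 12 and 8 h beforehand, also at 2 ng/ml. Predict higher p40 in these.
3. Include infected vehicle controls for every schedule. In the simultaneous arm, test both vehicle and IFN-β with isotype, the new lot and a trusted lot.
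4. Handle the medium identically throughout, and infect all wells together.
5. Measure IL-12p40, TNF-α and IL-10 at 24 h after infection. Compare each schedule with its own control, and confirm that simultaneous IFN-β lowers p40 in the isotype wells.
6. For the simultaneous arm, calculate R, the p40 concentration with IFN-β divided by that with vehicle, under each antibody condition. Percent rescue is 100 × (R with blocker − R with isotype) / (1 − R with isotype). After long pretreatment the denominator is negative, and the figure no longer describes rescue.
7. Repeat with independent cell preparations. If you need a claim about bioactive IL-12p70, assay it directly, since pretreatment raises p40 without yielding detectable p70.

Set the pass mark from the trusted lot's range, using only the arm that receives IFN-β at infection.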